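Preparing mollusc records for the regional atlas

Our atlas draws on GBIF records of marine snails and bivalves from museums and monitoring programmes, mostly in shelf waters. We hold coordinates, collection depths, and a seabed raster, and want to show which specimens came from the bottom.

These records pair depths noted aboard ship with bathymetry mapped independently, so sound specimens can appear to lie beneath the seabed.

1. Exclude records deeper than 500 m located shoreward of that contour. This catches gross errors, typically a few per thousand.
2. Separately flag and report records exceeding their pixel's depth by more than their stated accuracy. Deleting everything below its pixel can cost half, mainly on the shelf, leaving only about 5% of survivors benthic.
3. Measure both rates on a random subset first, because findings vary among labs.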